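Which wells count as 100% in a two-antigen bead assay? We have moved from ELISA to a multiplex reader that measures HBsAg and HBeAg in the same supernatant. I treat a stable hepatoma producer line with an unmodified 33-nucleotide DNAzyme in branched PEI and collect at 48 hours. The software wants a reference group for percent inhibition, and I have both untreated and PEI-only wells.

Add wells containing a non-targeting 33-mer in PEI, matching backbone, strandedness, dose and mass ratio, and make those your reference. Inhibition is then 1 − DNAzyme signal/reference signal. Short DNA packaged in branched PEI can take away roughly half the secreted HBsAg without toxicity or any HBeAg shift, so your second bead cannot correct for it. Both existing groups miss this, as would naked DNA or packaged plasmid. The magnitude is not widely confirmed, so compare the new reference with untreated wells and cross-check using a different transfection reagent.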